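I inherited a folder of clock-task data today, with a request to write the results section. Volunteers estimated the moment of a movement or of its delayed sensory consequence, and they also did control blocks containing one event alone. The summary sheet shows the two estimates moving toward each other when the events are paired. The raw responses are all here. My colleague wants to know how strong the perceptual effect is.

Every paired trial leaves a person with two times to remember, and sometimes they may give me the wrong one. If that happens with probability p at delay d, each mean moves inward by p(d + bO − bA), where bA and bO are the baseline errors for action and outcome. Three slips per hundred at 500 ms would fake about 15 ms. With only the summary, I could divide each shift by the delay and note that ratios of a few percent might be slips. Since I have trials, I can test that.

First I'll commit to running the group analysis both including and excluding anyone whose data favor slips. I'll set movement time to zero and skip trimming, which could discard occasional true binding while leaving some slips behind.

Each volunteer's control means and variances then fix my null: A ~ Normal(bA, vA) and O ~ Normal(d + bO, vO). The crucial rival draws from the requested distribution with probability 1 − p and from the other with probability p, using the same p for both questions.

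For real binding I need causal inference, with its prior c free. I'll approximate likelihoods from around 100,000 simulated pairs. Each has discrepancy D = O − A − μ, with V = vA + vO + s². Writing L for the Normal(0, V) density at D, the probability of a causal link is q = cL/[cL + (1 − c)/T]. Integration gives A + D·vA/V and O − D·vO/V. My probability-matching version picks those with probability q, otherwise keeping the raw signals. My averaging version uses q × integrated + (1 − q) × raw. I'll fix s at 10 ms and T at 250 ms, and hold the expected delay μ at zero unless there are several delays.

Then I'll fit by maximum likelihood, person by person, counting AIC values within about 2.5 as tied. The two causal versions may be hard to separate, so I must check model and parameter recovery on simulations of this exact design.

The write-up gets p, the tally of winning models and both group results. I won't claim that people fitted best by slips have no binding.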